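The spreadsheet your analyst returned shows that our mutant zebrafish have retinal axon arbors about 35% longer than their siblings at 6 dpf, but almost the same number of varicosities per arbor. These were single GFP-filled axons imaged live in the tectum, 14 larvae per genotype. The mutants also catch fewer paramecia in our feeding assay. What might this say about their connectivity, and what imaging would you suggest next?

The mutants seem to spread a normal number of putative presynaptic sites over more axon, giving about 26% fewer varicosities per unit length. My best guess is that arbor growth or pruning is poorly restrained. If the arbors also cover more territory, that could blur the retinotopic map and impair prey localisation. Alternatively, weak or immature synapses may be driving extra growth, since reduced transmission can enlarge retinal arbors.

GFP varicosities cannot settle this, because some lack synapses and small synapses may produce no swelling. I would take these steps in order:

- Use your existing stacks to measure arbor territory, branch number, laminar thickness and tectal position. This separates wider coverage from denser branching. Compare within laminae, since ganglion cell types differ in size, and check that tectal size is similar.
- Make sparse synaptophysin-GFP with a red membrane label your next experiment, for example by injecting UAS constructs into isl2b:Gal4 or atoh7:Gal4 embryos at the one-cell stage. Image similar numbers at 6 dpf, scoring blind with the larva as the unit. Take several stacks a few minutes apart so you can exclude moving transport packets.
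- Follow the same axons at 3, 5 and 7 dpf, adding a time-lapse every 10 minutes for about two hours. This distinguishes excess branch addition from failed retraction and shows whether puncta stabilise.
- Image tectal GCaMP by two-photon microscopy while presenting moving spots of about 3 to 5 degrees. Broader receptive fields would support a blurred map, whereas weak responses with normal tuning would suggest reduced drive. Use axonal GCaMP to check the retinal input, including the prey-responsive pretectal area AF7.

The feeding deficit could have a separate cause, so check swim bladder inflation, spontaneous swimming and the optokinetic response. Filming hunts is particularly useful: fewer initiations suggest a detection or motivation problem, while misses suggest poor targeting or motor control. Avoid PTU in larvae used for functional tests, as it can affect eye development.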